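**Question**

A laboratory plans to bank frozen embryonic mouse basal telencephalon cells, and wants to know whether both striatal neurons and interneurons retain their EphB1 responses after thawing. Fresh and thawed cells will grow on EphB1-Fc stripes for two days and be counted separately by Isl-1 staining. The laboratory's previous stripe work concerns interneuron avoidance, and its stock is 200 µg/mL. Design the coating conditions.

**Model answer**

Opposite responses might cancel in a mixed culture, but separate counting removes that worry.

The harder problem is that one stimulus must test two capacities, and local experience covers only one. An input sufficient for a sensitive target can leave a less sensitive one at background. In sparse brain labelling, for example, a driver vector diluted for hippocampal neurons leaves infected Purkinje cells unlit.

Interneurons correspond to the hippocampal cells here. At their usual 10 µg/mL, striatal neurons remain evenly distributed even when fresh. The laboratory could then blame freezing for a missing response, or overlook real damage because the two preparations agree.

Revealing striatal stopping takes more EphB1-Fc than revealing interneuron repulsion. Make the main condition 50 µg/mL preclustered with 80 µg/mL anti-human IgG, and include 10 µg/mL with 30. Match Fc-only controls to both in molarity and antibody. Since the threshold may vary with protein lot, judge the thawed striatal neurons only where fresh ones accumulate and Fc controls show no preference.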